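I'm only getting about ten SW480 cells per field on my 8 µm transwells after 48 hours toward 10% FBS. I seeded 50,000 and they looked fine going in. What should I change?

SW480s are fairly poor migrators on bare membranes, so I'd first coat the underside with 10 µg/mL fibronectin or collagen I for an hour at 37°C. Also raise seeding to 150,000 per 24-well insert, keeping 48 hours.

A weak gradient is the next suspect. Starve overnight, wash off any serum used to quench trypsin, and seed in 200 µL serum-free medium with 0.1% BSA over 600 µL of 10% FBS. Check for bubbles underneath.

Stain one insert without swabbing to see where the problem lies. Plenty of cells on top means they aren't crossing, while few suggests poor attachment or survival, so coat both sides and harvest more gently. Cells on the well floor or floating in the lower medium crossed and fell off, so if there are many, count them too or try 24 hours. If counts stay low, try 20% FBS below.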